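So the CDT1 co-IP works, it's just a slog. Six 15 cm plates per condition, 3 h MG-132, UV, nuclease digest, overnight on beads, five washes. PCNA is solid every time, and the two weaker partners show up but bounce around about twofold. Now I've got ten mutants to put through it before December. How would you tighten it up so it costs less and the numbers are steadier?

I'd shorten the binding to 1 to 2 hours on magnetic beads and use three quick washes, since weak partners probably dissociate unevenly during your long workup. Pilot that on wild type with one, two and three plates, keeping the lysate concentrated and digesting during lysis.

If they still bounce, try 0.5 to 1 mM DSP before lysis. You could also compare MG-132 with 1 µM MLN4924 for an hour, although you'll lose partners that need CDT1 ubiquitination. Include a drug-free sample harvested within minutes of UV, before CDT1 disappears, in case MG-132 is weakening those two interactions even though PCNA looks solid.

Run the mutants in two batches of five, each with wild type and a negative control, for three replicates. Fix the UV dose and harvest time, and freeze pellets so you can process each batch together. Quantify by fluorescence, normalizing each partner to recovered CDT1 and then to that gel's wild type.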